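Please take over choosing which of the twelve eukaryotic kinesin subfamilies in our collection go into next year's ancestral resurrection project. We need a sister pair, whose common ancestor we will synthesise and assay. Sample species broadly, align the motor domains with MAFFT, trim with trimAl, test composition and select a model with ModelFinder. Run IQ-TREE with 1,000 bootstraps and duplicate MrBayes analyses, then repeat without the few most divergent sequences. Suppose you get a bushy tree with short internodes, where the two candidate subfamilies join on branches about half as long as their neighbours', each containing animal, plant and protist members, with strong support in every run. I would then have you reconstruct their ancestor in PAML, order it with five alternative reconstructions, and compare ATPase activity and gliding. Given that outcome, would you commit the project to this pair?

Everything downstream assumes that these two subfamilies share an ancestor exclusive of the other ten. Having animal, plant and protist members in each suggests that both are ancient and argues against narrow sampling, but it does not establish that they are sisters. Alignment error is a lesser worry in conserved motor domains, and your composition test offers some protection against grouping by amino acid bias.

The branch lengths concern me more. Short branches look reassuring because the candidates cannot be attracting each other as long branches do. However, when faster subfamilies are drawn together, the slow ones can be left grouped simply because both retain ancestral residues. Short internodes provide little true signal to oppose this, and a roughly twofold length difference at such depth makes it plausible. Removing a few divergent sequences leaves rate differences between whole subfamilies intact.

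Strong support does not settle the matter. Bootstraps measure consistency across sites, duplicate MrBayes runs show convergence, and both programs can share the same bias if their models underestimate repeated substitutions at constrained sites. The tree is also unrooted, so the pair would not be sisters if the root lay on either candidate's stem.

The experiments would not expose either error. PAML reconstructs whichever node it is given, and five alternatives on that topology explore only residue uncertainty. A much deeper ancestor, or a consensus-like motor, could hydrolyse ATP and glide perfectly well.

I would not commit on that outcome alone, and would require two checks before ordering. First, I would simulate alignments under a site-heterogeneous model on rival trees that separate the candidates but preserve their slow rates, then see how often our pipeline falsely joins them. Second, I would assess root placement with a nonreversible model. If false pairing is rare and roots within the pair are disfavoured, I would commit. The pairing may be real, but I am fairly confident that the artefact risk justifies this delay.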